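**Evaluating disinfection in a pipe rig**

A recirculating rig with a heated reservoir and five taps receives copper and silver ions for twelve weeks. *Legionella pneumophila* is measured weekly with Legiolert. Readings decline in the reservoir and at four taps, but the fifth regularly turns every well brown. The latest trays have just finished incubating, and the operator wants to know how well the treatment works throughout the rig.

The usual approach converts positive wells straight into a most probable number (MPN), which assumes that only *L. pneumophila* produces the signal. Other bacteria can too. If one occupies the fifth tap, it can mimic a resistant hot spot for weeks, even while the reservoir's positives are real.

Keep every tray until its contents are checked. Under BSL-2 containment, draw from randomly selected positive wells, both large and small, and run species-specific PCR. If all n wells confirm, report the MPN together with n. The one-sided 95% lower bound on the true-positive fraction is then 0.05^(1/n), or 74% for ten wells.

Otherwise, test all remaining positives and recalculate from those confirmed, or call the tray unquantifiable. Multiplying by the confirmed fraction fails because MPN is nonlinear and saturation gives only a minimum. Negative BCYE plates and sporadic qPCR detections from the same water would also point to interference.

Assess the dosing from confirmed values alone, leaving earlier readings labeled presumptive. Exposing false positives does not itself show that the treatment works.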